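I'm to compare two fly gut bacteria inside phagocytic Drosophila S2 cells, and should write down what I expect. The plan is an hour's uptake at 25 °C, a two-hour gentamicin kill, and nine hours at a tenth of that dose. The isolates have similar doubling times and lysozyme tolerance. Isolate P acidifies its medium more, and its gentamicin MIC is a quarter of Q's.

Nine hours is a long while to assume that an additive stays on its own side of a membrane. Phagocytes take in liquid as well as particles, so they probably dose their own contents little by little. The same dose then costs a susceptible population more than a tolerant one.

If gentamicin does that in S2 cells, both counts will be too low, P's especially, and I'd wrongly report that fly cells clear P selectively. So I expect a tilt towards Q, although I can't be sure of one in this host.

In mouse macrophages, maintenance kanamycin that hardly kills free bacteria can still cut intracellular numbers and invent a survival gap. That's enough reason to change my default. Once I've confirmed that the kill clears both isolates, I'll follow it with three washes, a baseline count and medium free of all antibiotics. Supernatants get plated after washing and every three hours, so I can see whether regrowth rivals the lysates. A few wells can keep the gentamicin, and if P falls behind only there, I'll attribute the gap to the drug.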